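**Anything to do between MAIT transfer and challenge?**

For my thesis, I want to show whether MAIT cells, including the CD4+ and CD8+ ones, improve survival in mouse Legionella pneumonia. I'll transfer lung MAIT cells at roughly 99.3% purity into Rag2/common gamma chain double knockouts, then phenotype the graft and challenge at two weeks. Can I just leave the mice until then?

No. Conventional T cells will reach nearly 10% of your graft by then. Give anti-CD4 plus anti-CD8 (0.1 mg each, intraperitoneally) on day 2 and day 5 or 6 only. This won't leave you a purely double-negative graft: conventional cells become undetectable, but CD4+, CD8+ and double-negative MAIT cells are present once it establishes, and MAIT frequency changes little.

Check purity and absolute subset counts at two weeks against untreated recipients of the same sort, because percentages can conceal losses. If those are satisfactory, challenge treated mice and analyse every subset.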